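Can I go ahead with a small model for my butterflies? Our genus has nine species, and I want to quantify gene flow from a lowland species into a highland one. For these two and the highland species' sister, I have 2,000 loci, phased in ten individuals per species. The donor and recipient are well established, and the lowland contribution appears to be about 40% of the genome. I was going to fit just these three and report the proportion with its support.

Yes, go ahead. The worry about dropping species arises when a signal of a few percent rests on one sequence per species. There, support can appear or disappear with the species and background gene flow included, so you would vary both, run the whole genus and leave any conflict unresolved.

You have a contribution near 40%, sampled with twenty phased sequences per species. Strong events appear much less vulnerable, and your data avoid chimeric consensus sequences while directly informing population sizes.

Fix the three-species tree in bpp, add the lowland-to-highland event and use `thetamodel = linked-msci`. Give the introgression probability φ a uniform prior, and check that independent chains agree. Calculate the Bayes factor as B ≈ 0.01/Posterior(φ<0.01), then repeat with 0.001 in both places. B>100 supports the event. If no samples fall below the cutoff, say so instead of reporting an infinite value.

Report φ with its credible interval and B. You do not need a series of nine-species runs to answer this question.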